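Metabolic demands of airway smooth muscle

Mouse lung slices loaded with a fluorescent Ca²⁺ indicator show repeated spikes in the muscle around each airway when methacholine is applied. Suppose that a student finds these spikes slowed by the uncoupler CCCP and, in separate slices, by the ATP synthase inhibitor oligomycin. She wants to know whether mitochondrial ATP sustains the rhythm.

Matching effects can have different causes. Oligomycin can suppress spikes by raising reactive oxygen species (ROS), whereas CCCP may act through depolarization. Repeat vehicle and each drug with and without the mitochondrial antioxidant MitoTEMPO, starting at 10 µM, and measure total ROS and superoxide. Compare inhibition, 1 − after/before, using mice as replicates. If the antioxidant prevents the ROS rise and relieves only oligomycin's effect, that effect is at least partly oxidative. Measure ATP before attributing any remainder to its loss. Findings vary between laboratories, so check for rescue in your slices.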